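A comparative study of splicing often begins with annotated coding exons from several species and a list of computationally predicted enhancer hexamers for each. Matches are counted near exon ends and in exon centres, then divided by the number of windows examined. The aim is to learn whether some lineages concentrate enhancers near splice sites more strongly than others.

Enhancers in coding exons share their bases with codons. Because they cluster near junctions, amino acids whose codons suit them should become rarer further in. Regressing each amino acid's frequency on distance therefore gives a benchmark independent of any list, although other forces also shape it. Codon overrepresentation in a sound list should rank-correlate negatively with those slopes. Test this before counting, and compare base composition with the typically A-rich verified enhancers. The C-rich zebrafish RESCUE-ESE list fails despite mammal-like slopes, so its counts could mimic divergence. Where slopes agree, replace failing lists with one common, retested set.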